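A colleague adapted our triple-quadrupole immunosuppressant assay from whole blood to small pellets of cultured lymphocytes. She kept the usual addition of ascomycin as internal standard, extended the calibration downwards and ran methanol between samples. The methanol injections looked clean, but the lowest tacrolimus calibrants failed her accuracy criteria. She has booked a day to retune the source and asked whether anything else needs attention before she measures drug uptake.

Retuning should wait until she has injected ascomycin alone. It closely resembles tacrolimus, and its dose stayed fixed while the analyte amounts fell. A trace contribution that was negligible in blood could now set the detection floor. Methanol cannot reveal this, and better ionisation would amplify a tacrolimus impurity along with the sample.

Before any strong calibrant, she should run solvent and replicate ascomycin-only blanks, monitoring every drug's transitions. She should then vary the ascomycin concentration. Background that follows it comes from the spike.

If that peak matches authentic tacrolimus in retention and fragment ratios, an impurity is likely, and she should try less ascomycin or another lot. If it follows ascomycin's retention, she should revisit precursor isolation, fragments or the gradient.

She can then recalibrate with the smallest spike that gives precise areas, matched across all vials. The quantification limit is approximately 10s/slope, where s is the standard deviation of the tacrolimus-to-ascomycin area ratio in spiked blanks. Replicate low standards should confirm it. If those blanks are clean, adsorption and suppression deserve attention next.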